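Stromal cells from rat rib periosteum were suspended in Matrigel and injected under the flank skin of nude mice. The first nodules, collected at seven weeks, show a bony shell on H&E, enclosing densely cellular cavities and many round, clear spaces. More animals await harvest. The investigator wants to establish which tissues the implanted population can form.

A quick verdict of "bone with fatty marrow" could credit these cells with fat they never made. Consider how the image arises. Paraffin processing extracts lipid, leaving holes, and leftover gel can also look empty. Therefore:

Clear area = adipocytes + gel pockets + other spaces.

H&E measures the sum, so isolating the first term requires properties of adipocytes. Their droplets carry perilipin, which survives embedding, and lipid, which survives freezing. Stain for perilipin, and freeze part of each remaining graft for Oil Red O, running identically processed fat alongside. Count rimmed vacuoles supported by lipid staining. Doubly negative spaces are probably gel, although that inference rests on exclusion.

Likewise, crowded cavities can contain blood formation, inflammation or both. Seek megakaryocytes, mixed precursors and sinusoids, comparing with native marrow. Check fresh grafts by flow for lineage-negative, Sca-1-positive, c-Kit-positive progenitors that persist as inflammation fades. These justify "marrow-like."

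Finally, either animal could supply a tissue, so require rat RT1a co-staining before crediting it to the implant.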